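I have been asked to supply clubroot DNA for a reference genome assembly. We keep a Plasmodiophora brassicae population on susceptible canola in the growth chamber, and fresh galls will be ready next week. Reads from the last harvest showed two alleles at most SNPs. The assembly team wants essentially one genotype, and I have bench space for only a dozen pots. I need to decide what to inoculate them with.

Those double alleles arise because a gall houses several genotypes, although one probably dominates each infected cell. Single spores usually fail to infect, so I could lose nearly every pot. Instead, I will digest fresh galls, pick intact spore-filled cells, wash away loose spores, and give each pot all the spores from one cell. Most pots should yield nearly pure isolates. Since evidence comes from one laboratory, I will sequence each to 40×, retaining mixed calls, and accept it only if about 1% or less of called SNPs are mixed.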